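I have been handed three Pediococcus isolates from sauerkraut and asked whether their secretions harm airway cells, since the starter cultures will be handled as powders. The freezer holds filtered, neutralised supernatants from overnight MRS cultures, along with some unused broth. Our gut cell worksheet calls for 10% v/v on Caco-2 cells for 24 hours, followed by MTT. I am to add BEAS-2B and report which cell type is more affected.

My first concern is that 10%. MRS alone can halve the BEAS-2B MTT signal at roughly 3% in a day, whereas H69 bile duct cells need about ten times as much. With tolerance varying that widely, a Caco-2 dose tells me little. I could blame Pediococcus for damage done by its broth. Neutralising will not prevent that, and dividing by a nearly dead broth control would mostly amplify noise.

So I will let the broth set my doses.

1. I will match the unused broth's pH to the supernatants and titrate it on both lines, using the final medium, seeding density and exposure time.

2. Mixing 80 µL of broth with 1,920 µL of medium gives 4%. Six serial transfers of 1 mL into 1 mL take me to 0.0625%. Each supernatant gets the same series. If Caco-2 is untroubled, I will extend its range towards 40%.

3. I will calculate viability as 100 × (treated − blank)/(untreated − blank), counting a loss of 30% or more as cytotoxic. Each line's ceiling is the highest broth dose leaving about 90%. For BEAS-2B that may be under 1%, so the lowest dilutions are the ones I must keep.

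4. Below the ceiling, I will divide supernatant viability by matched broth viability and also plot both against untreated cells. Overlap would mean I have shown no added bacterial toxicity.

5. I will compare the lines at a dose where both tolerate the broth, keeping 10% only for reference.

If we later want more exposure to large secreted molecules, I can retain them on a 10 kDa filter and dilute them in cell medium, at the cost of losing small metabolites. My rough tolerance figures rest on little evidence, so my own broth curves will decide the doses.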